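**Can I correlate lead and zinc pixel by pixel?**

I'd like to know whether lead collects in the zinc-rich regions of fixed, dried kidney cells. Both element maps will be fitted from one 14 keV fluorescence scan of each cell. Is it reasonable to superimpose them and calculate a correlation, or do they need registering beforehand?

You can superimpose them as they are. The time for caution is when you pair a label map with a separate 5 keV outline, because fixed, dried cells can appear to shrink during that scan. That is seen in HeLa cells, varies between labs and is worth checking in two-scan work.

Your lead and zinc counts come from the same spectrum at every pixel, so even a change in cell size would leave them in register. Skip the registration and calculate your correlation directly.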